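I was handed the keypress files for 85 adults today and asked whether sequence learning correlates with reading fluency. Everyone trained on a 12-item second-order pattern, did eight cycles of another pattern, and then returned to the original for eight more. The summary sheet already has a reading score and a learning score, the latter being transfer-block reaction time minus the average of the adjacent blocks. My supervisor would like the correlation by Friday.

I can't correlate that column yet. Someone who adjusts to the replacement pattern within two or three cycles will look like a poor learner, and so will someone slow to settle back afterwards. Any link with reading could reflect flexibility.

I'll commit to trials 3–26 and 73–96 as windows, then plot median correct times cycle by cycle. My predictor will be initial cost: early transfer minus the late window of the last training block, or minus its early window if breaks affect speed. Adaptation gets its own column, calculated as early minus late transfer, less the equivalent training difference. Recovery stays separate too, and the first three return cycles stay out of any drift correction.

With at most 24 trials per window, noise could sink the correlation, so split-half reliability comes first. These windows are borrowed from thin eye-movement evidence. I'll report the whole-block version alongside, and prefer it if transfer proves flat. Either way, I'll describe the score as disruption, since it isn't pure sequence knowledge.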